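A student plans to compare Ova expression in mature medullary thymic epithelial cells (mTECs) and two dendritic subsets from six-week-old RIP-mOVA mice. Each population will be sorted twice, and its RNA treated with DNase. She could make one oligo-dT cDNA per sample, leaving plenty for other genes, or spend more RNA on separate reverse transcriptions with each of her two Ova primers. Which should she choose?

The economical route delivers a single number to which more than one kind of molecule can contribute. Assigning such a number wholly to one source exaggerates that source, most severely where it is scarce. Body scans of germ-free mice illustrate this: the contents of an enlarged gut pouch are partly scored as fat, so lean animals look fatter than they are.

Oligo-dT copies polyadenylated RNA from either strand of a transgene, and PCR makes an identical product from both. Only sense RNA encodes ovalbumin. A dendritic subset containing mainly antisense RNA could therefore be declared a source of antigen, however pure the sort.

In RIP-mOVA, ordinary qPCR does detect Ova in dendritic cells and other antigen-presenting subsets, while RIP-OVAhi, built on the same promoter, shows it only in mature mTECs. Antisense may account for this, although genuine expression remains possible. Each line and strand needs its own check, so she should take the second route. The reverse primer copies sense RNA (S), and the forward primer copies antisense (A). She should add nontransgenic cells and a reaction with enzyme but no primer, moving to tagged primers if self-priming is substantial. After validating the assay with standard curves, she should report S and S/(S+A) above background.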